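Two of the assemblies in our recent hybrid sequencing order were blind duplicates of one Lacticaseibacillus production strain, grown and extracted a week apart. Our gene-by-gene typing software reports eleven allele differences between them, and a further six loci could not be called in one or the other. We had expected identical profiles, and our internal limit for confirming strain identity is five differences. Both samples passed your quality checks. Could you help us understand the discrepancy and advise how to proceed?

The likeliest explanation is small errors in one or both of our assemblies. A week of culturing should produce few if any allele changes, so this result is not good evidence that your strain has changed. Standard checks of coverage, completeness and contamination can miss single-base errors, yet one wrong base creates a new allele, and a small insertion or deletion can make a locus uncallable. Please put the identity decision on hold and keep your limit of five.

The quickest test is for us to map both short-read sets to the same assembly and inspect all seventeen loci. Please send us the locus list, scheme, software version and failure codes. If the reads agree where the assemblies differ, the discrepancy arose in our processing. You can cross-check by typing assemblies made from the short reads alone with SKESA, which should differ by about zero to two alleles.

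If errors are confirmed, we would rebuild both genomes from the long reads first, then polish with Polypolish and Pypolca using identical settings. This addresses both blended gene copies and residual long-read errors, usually without new sequencing. With R9.4.1 nanopore reads, we would run Medaka before those polishers, even if we kept the existing assemblies, because it can fix errors that short reads miss and they remove nearly all the errors it adds. A sample with short-read coverage below about 30x may need topping up. Loci that remain uncallable despite sound sequence may be duplicated or disrupted genes, and should be recorded as missing and excluded from the distance.

Less likely, the reads may support real differences. That would suggest your stock contains more than one lineage, particularly if each culture began from a separate colony. In that case, streak the master stock, sequence five to ten colonies, and compare them with your earliest retained lot. A swap with an unrelated strain is unlikely, as it would usually produce hundreds of differences.

If the result remains unclear, sequencing one DNA extraction in duplicate will separate technical from biological variation. Please retain both extracts and cultures meanwhile, and check how your reference profile was generated, because errors there would affect every future comparison.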